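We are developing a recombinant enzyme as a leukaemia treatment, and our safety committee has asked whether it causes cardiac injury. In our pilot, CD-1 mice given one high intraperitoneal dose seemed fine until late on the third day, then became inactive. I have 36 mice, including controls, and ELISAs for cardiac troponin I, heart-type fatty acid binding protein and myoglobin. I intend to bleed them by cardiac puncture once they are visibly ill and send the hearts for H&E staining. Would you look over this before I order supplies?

Please move your collections into the period when the mice still seem fine. These proteins clear quickly and stay high mainly while cells keep leaking. Release can start about two days ahead of signs and finish before the animals sicken, so your plan could return normal values from damaged hearts.

1. Assign six treated and six vehicle mice to each of 6–8, 24 and 48 hours. If assay variability demands larger groups, drop the earliest time. Protect the other two, because some laboratories see troponin settle after 36 hours while others still find it raised at 48, and nobody has established why.
2. Recheck your pilot notes for subtle early signs. If they begin near 24 hours, collect sooner. An immediate reaction to dosing would justify a sample at one to three hours.
3. Replace cardiac puncture with another terminal route, such as the vena cava under anaesthesia, and use it for every mouse. A needle through the myocardium can release the proteins you are measuring.
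4. Compare each treated group with its own controls. Agreement among markers strengthens the case, but troponin counts most because skeletal muscle can contribute the others.
5. Place small pieces of each heart promptly in glutaraldehyde for electron microscopy. H&E can be unremarkable while markers are high, so it will not reliably catch what a late bleed misses. Raised troponin stands even if H&E or echocardiography is negative.
6. Collect blood and heart from any mouse reaching a humane endpoint. Markers sometimes remain high then, but normal readings do not clear the enzyme.
7. Tell the committee exactly which hours any negative finding covers.

Treat this schedule as provisional, since it rests on sparse work with a different protein. To check it, request animals for 2, 6, 12, 24, 36, 48 and 72 hours, as welfare allows, and adopt the first clear rise plus a later raised point.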